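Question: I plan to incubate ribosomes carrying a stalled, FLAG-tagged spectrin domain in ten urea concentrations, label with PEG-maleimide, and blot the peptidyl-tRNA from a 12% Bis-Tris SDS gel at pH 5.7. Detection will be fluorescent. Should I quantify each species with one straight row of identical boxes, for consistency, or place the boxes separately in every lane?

Best answer: A straight row assumes that differently treated samples will run alike. But a denaturing gel doesn't always erase earlier treatment, and a molecule that moves out of its box is counted as missing. Your lanes differ in urea exposure, so clipped bands could distort the labelled fractions and the fitted midpoint.

Place the boxes separately. Peptidyl-tRNA can run faster after intermediate urea concentrations, despite the SDS. Nobody knows why, and the evidence comes from one protein system, but the shift needs the attached tRNA and shouldn't be read as unfolding or cleavage. First run the series without PEG-maleimide to locate the band in each lane. Digest part of each incubated sample with RNase A and run it alongside, which should give a level row of free chain. Then box each species where it actually lies, making sure that labelled and unlabelled bands remain resolved.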